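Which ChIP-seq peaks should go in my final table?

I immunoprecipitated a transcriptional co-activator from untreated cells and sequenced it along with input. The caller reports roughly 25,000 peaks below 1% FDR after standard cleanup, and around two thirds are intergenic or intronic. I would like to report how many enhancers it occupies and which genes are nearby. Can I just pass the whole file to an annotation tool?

Keep only the peaks that overlap DNase-sensitive regions, and annotate those. If nobody has mapped your exact cells, use a closely related cell type. Make a file containing the most enriched 250 bp of each peak, then run `bedtools intersect -u -a windows.bed -b dnase.bed`. Repeat with `-v` in place of `-u` to save the excluded set.

The FDR describes enrichment over input under the caller's model, and it cannot promise that the protein is there. Co-activators occupy open DNA, but closed regions can account for a quarter or more of significant calls, and these mostly fail independent ChIP-qPCR. Promoter peaks are barely affected. The excess lands in the enhancer count you want to publish.

You will sacrifice some true sites, and the benefit is less certain for deeply sequenced, reproducible peaks. To check yours, test about a dozen random sites from each set in two new ChIPs. Divide each input-normalized signal by the mean of two negative regions, and count twofold or more as bound.

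Skip this filter for pioneer factors, heterochromatin proteins, or treatments that remodel chromatin relative to the map.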